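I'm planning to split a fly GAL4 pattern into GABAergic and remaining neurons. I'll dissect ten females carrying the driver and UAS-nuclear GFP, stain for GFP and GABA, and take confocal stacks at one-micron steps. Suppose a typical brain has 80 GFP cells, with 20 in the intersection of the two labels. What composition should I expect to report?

Best answer: Turning two counts into a part and a remainder assumes that the smaller group sits within the larger. With genetic flip-out intersections, that can apparently fail. For reasons still unknown, the intersection genotype can label cells that aren't seen in the parent genotype, exaggerating the fraction.

That error needs a second genotype or reporter to supply the smaller count, and you have neither. Your intersection consists of GFP cells that also stain for GABA, so each one is already in the denominator.

Expect about 25% GABA-positive neurons, with 60 GABA-negative cells remaining. Divide and subtract within each brain as planned, then report the mean and spread across your ten flies.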